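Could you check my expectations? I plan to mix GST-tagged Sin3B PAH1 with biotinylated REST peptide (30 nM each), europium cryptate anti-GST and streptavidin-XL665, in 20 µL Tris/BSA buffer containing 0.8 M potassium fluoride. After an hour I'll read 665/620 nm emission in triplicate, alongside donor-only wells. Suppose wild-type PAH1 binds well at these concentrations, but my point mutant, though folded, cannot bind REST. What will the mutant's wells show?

The mutant's wells should show a low 665/620 ratio, at or just above your donor-only wells and far below wild type. The 620 nm emission should still be strong.

The europium antibody will bind the mutant's GST tag as usual, and streptavidin-XL665 will still capture the biotinylated peptide. But efficient transfer needs the two labels within roughly 10 nm, and only PAH1 binding REST holds them there. Free molecules at tens of nanomolar are, on a rough estimate, a few hundred nanometres apart, so they transfer very little.

Could the antibody stick directly to the streptavidin conjugate and give a signal anyway? That would take an interaction tight enough to persist at nanomolar concentrations. An anti-GST antibody has no reason to recognise streptavidin or XL665, it carries no biotin, and the BSA and high salt discourage casual sticking. Any trace of association would also be the same in the wild-type wells, so it wouldn't close the gap. The fluoride protects the cryptate's emission equally in both.

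Don't expect zero counts at 665 nm, because europium emits a little into that channel, which your donor-only wells will show. Chance encounters with free acceptor may add slightly to that. Once you subtract the donor-only ratio, the mutant should be close to zero and the wild type clearly positive.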